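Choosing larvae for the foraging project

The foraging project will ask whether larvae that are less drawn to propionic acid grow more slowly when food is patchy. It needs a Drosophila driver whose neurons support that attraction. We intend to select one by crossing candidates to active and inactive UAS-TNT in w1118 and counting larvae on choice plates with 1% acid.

1. Cross each TNT stock to w1118 as well. Controls in this assay can underperform despite backcrossing, and the planned pair would miss a deficit that needs no driver. The growth work could then rest on irrelevant neurons.
2. Compare all three controls with w1118 first, because a maximal response in w1118 does not guarantee theirs. Retain 1% if they match.
3. If any responds faintly, try more acid and use the least that clearly attracts all three, leaving room to see a loss. Silencing effects can be detected at 5%.
4. Test the four genotypes together to limit batch differences. Give each about 20 plates of 50 foraging larvae, 90–100 hours after egg laying, for five minutes.
5. Compute (O − S)/(O + S) from odor and solvent counts, and apply ANOVA with post-hoc tests to identify which groups differ.
6. Adopt a driver only if its silenced larvae trail both its inactive TNT cross and the driverless active cross. Design the foraging work around the dose tested, since others may involve different pathways.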